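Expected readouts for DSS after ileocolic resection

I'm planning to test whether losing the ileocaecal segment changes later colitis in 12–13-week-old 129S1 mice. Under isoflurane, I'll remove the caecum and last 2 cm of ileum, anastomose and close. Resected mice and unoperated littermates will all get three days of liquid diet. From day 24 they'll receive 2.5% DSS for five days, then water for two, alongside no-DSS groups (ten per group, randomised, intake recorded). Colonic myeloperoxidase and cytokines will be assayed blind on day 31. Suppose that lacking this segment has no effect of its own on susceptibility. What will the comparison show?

Unoperated littermates differ from resected mice in having escaped anaesthesia, laparotomy and bowel handling, so the first question is how long those effects last. Isoflurane clears within hours, the corticosterone and acute cytokine responses subside over a few days, and ileus and weight loss usually resolve within one to two weeks. DSS begins at day 24 and tissue is taken at day 31. To distort the result, a surgical remnant would have to rival the severalfold rise in myeloperoxidase and cytokines typical of DSS, or substantially prime that rise. This is unlikely after uncomplicated recovery. Inflammation can persist around sutures, but it is local, would appear in resected no-DSS mice, and is avoided by sampling matched distal colon.

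Dose is the other consideration. At roughly 4 mL daily, 2.5% DSS delivers about 100 mg per day, or 0.5 g overall. Resected mice may drink more to replace faecal water, and an extra 25% would resemble giving about 3.1% DSS, which could matter. However, three weeks of intestinal adaptation should narrow that gap, and the intake records, expressed per body weight, will expose any substantial remainder.

Under the stated supposition, both DSS groups should show similar increases in colonic myeloperoxidase and cytokines over their respective no-DSS controls, with no appreciable interaction between resection and DSS. The earlier operation is unlikely to manufacture a difference in susceptibility.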